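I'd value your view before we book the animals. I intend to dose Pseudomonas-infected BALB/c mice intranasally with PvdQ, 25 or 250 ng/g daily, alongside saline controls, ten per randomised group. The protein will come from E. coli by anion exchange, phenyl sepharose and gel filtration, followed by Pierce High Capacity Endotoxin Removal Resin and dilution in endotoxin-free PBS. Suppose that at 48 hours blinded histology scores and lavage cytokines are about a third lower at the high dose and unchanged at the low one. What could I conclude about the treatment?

You could conclude that intranasal PvdQ at 250 ng/g daily reduces lung inflammation and histological damage at 48 hours in this model, with no detectable benefit at 25 ng/g. That assumes the difference stands clear of the scatter among your ten mice per group. Randomisation and blinded scoring make it a fair comparison, and it helps that histology and cytokines agree.

Since the protein comes from E. coli and the controls get only saline, I did wonder about residual endotoxin. But a 20 g mouse receives just 5 µg of protein at the high dose. After three columns and a removal resin, even a fairly pessimistic 10 EU/mg would leave 0.05 EU per dose, roughly 5 pg. Those lungs already hold Pseudomonas supplying far more lipopolysaccharide, in every group. Contamination would also tend to raise cytokines, and getting a reduction through tolerance or primed clearance would take a much larger exposure. So it wouldn't explain your result.

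The two doses fit a dose-dependent effect, with useful activity beginning somewhere above about 0.5 µg and present by 5 µg per mouse per day, although the upper dose need not be the best one. Quorum quenching is the natural explanation, but these readouts measure the host response, so I would word the finding as reduced lung inflammation and injury during Pseudomonas infection. I'd go ahead and book the animals.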